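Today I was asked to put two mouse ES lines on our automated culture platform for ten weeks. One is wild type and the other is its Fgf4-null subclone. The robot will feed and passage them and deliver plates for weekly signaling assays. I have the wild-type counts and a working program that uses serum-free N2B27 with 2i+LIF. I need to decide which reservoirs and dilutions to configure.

I would like to copy the program, but Fgf4-null cells can slow severely in long-term serum-free 2i+LIF, even with MEK already inhibited. Fixed splits could then dilute them away. I'll give them fibronectin-coated plates and their own reservoir of 2i+LIF plus 10% fetal bovine serum from the start, never diluting beyond their measured fold expansion. Assay plates will go serum-free at least one day beforehand so that serum signals don't mask theirs. The evidence comes from one laboratory, so I'll log cumulative doublings throughout.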